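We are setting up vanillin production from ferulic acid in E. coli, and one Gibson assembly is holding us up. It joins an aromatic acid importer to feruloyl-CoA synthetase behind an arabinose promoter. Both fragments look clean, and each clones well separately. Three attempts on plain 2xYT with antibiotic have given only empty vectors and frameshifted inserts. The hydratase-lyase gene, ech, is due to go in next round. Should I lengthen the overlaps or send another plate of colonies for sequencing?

The telling detail is that ech arrives a round late. Your intermediate can import an acid and attach CoA to it, but has nothing to get that CoA back. An uninduced promoter still makes some protein, and the yeast extract in 2xYT may contain aromatic acids that your enzymes accept. Slow formation of a dead-end thioester could then exhaust the small CoA pool, leaving broken plasmids as the survivors. Longer overlaps would not fix that.

I would proceed this way.

1. Stop screening this assembly, and mark any other planned construct that pairs the importer and synthetase without a thioester consumer.
2. Use Ech as the consumer. It needs only water to convert feruloyl-CoA into vanillin and acetyl-CoA, which the host readily turns over. Modest activity may be enough for a trace flux, provided it accepts the thioesters being formed.
3. Make the decisive change by assembling all three genes on one plasmid. Alternatively, add ech to your synthetase clone and bring in the importer last. Expect better odds despite the larger size.
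4. Verify the sequence, then assay feruloyl-CoA formation in extracts, allowing for its removal by Ech. A dead synthetase would also give healthy colonies.
5. Check the importer for the same reason. Grow your clone beside an importer-free control over a range of ferulate concentrations, with and without arabinose. Greater sensitivity supports uptake, and a difference without arabinose reveals basal expression.

This advice rests on qualitative experience with benzoate, without direct measurement of CoA loss or of the acid in the medium. Its extension to ferulate is plausible but untested, and it matters less if your host consumes the thioester or your medium lacks substrates. Comparing recovery of the troublesome construct on defined medium and 2xYT would help test it. Defined medium or stronger repression might also get you a clone, but neither is an established remedy.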